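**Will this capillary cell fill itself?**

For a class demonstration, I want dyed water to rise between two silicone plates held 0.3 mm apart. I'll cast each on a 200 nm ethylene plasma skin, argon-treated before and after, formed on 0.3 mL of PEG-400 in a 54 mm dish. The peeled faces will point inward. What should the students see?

**Best answer**

Look first at the stage where a floating film has to carry your casting. Films like this pucker, and their survival probably depends on the puckers meeting the floor. With too much clearance, they are likely to collapse into the liquid.

You have about 130 μm of PEG, far past the limit of roughly 50 μm. Both plates will have water contact angles near 115°, so the students will see no rise, however carefully you set the gap.

Thin the PEG to 20–30 μm and the cell should fill. Plasma-activate each dish, weigh it, and flood it. Leave it draining under vacuum for an hour, inverted at about 35°, then reweigh. Adjust the time until only 50–78 mg stays behind, and form your skin on that residue.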